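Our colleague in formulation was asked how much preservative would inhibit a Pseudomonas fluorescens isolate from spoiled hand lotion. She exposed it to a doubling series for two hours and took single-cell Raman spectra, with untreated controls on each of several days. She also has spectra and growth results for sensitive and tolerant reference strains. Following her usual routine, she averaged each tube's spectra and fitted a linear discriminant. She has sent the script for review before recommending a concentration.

The line to reconsider is the one that averages the cells. Near an inhibitory concentration, bacteria can respond in opposite ways. Some gain nucleic-acid intensity and lose protein intensity, some do the reverse, and others remain unchanged. Suppose three cells in ten moved up and three moved equally far down. Most would have responded, yet the mean would be flat, and she could recommend more preservative than necessary. Feeding single cells to her discriminant would not cure this, because one plane cannot cut both extremes away from the middle.

She can reuse her measurements. After background correction and normalisation over 650–1750 cm⁻¹, she should replace every spectrum x with d = x − c, where c is the untreated mean for that strain and day. Control cells get the same subtraction. Histograms of the leading principal component scores will show whether exposed cells spread to both sides. Neither side should be trimmed as outliers.

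For training, untreated cells of sensitive references become "no effect", and their counterparts at inhibitory doses become "effect", including those that appear normal. Tolerant strains and weaker doses are saved for testing. She should fit a support vector machine with a radial kernel to the complete difference spectra, selecting kernel width and cost using training folds only.

Each cell of the lotion isolate then receives its own call, and the majority decides the tube. The dose where that majority switches to "effect" estimates the inhibitory concentration, although the dose just beneath may vote inconsistently. Subsampling exposed and control cells will tell her how many she needs.

The approach rests on limited antibiotic work in E. coli, and its advantage for preservatives is unknown. She should compare both scripts on identical withheld days and strains, check that tolerant references vote "no effect" at doses they grow in, and confirm her recommendation by culture.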